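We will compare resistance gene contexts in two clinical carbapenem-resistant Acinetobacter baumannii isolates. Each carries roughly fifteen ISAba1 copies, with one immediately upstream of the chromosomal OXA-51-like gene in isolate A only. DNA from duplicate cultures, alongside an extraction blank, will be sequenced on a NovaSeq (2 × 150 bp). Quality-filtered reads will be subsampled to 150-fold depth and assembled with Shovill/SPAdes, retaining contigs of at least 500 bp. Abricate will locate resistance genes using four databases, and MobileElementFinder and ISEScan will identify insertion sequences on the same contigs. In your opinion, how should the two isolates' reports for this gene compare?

Let's follow the DNA around this gene in isolate A. During culture, ISAba1 could transpose, but losing this particular junction would require a variant to take over both cultures, which is very unlikely in routine growth. Through harvesting and extraction, we can expect the element to remain beside the gene.

Next we break that DNA into fragments of a few hundred bases and read 150 from each end. Some fragments cross the junction, so the evidence survives in the reads. But ISAba1 is about 1.2 kb long, and a fragment from its interior could belong to any of fifteen nearly identical copies. Essentially no read pair spans the whole element. SPAdes therefore meets one repeat with about fifteen entrances and exits, and will usually collapse it into its own contig, ending the flanking contigs at its boundaries. Our 150-fold depth cannot supply the missing span.

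What remains attached to our gene? We expect an ISAba1 stub of about one k-mer, roughly 100 bp or less. ISEScan needs recognizable transposase sequence, and MobileElementFinder normally needs an alignment covering much of the element, so a terminal tenth is unlikely to be reported. The collapsed element should pass the 500 bp filter, but without its neighbours. With fifteen copies, this is the expected outcome, and duplicate cultures will reproduce it.

So the two reports will most likely look alike: Abricate finds the OXA-51-like gene in both, with no adjacent ISAba1 called in either. That is correct for B and a false negative for A. Our clue will be that A's contig ends just upstream of the gene, while B's continues into ordinary chromosome. To recover the difference, we should inspect that end and the assembly graph, then map reads to the junction or use ISMapper. Junction PCR with Sanger sequencing, or long reads, would confirm the position and orientation.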